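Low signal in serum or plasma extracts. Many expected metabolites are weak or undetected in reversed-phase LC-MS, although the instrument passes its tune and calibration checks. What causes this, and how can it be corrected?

The likeliest causes are ion suppression by the sample matrix and too little material reaching the column. Tune and calibration checks reveal neither.

To separate the possibilities, run a few representative standards in clean solvent, spiked into finished extract, and spiked into plasma before extraction, all at the same nominal final concentration. Subtract the unspiked response. A weak solvent standard points to the LC-MS method, a drop in finished extract indicates suppression, and a further drop with the early spike indicates preparation losses. If all three look good, the extract is probably too dilute, although a fresh spike can miss losses of protein-bound metabolites.

- Suppression comes mainly from salts near the void and phospholipids late in the gradient. Divert the solvent front, add a strong isopropanol-containing wash, and try a fivefold dilution, which will cost much less than fivefold in signal if suppression is substantial. Phospholipid removal plates help when lipids aren't of interest.

- Precipitation dilutes the sample four- or fivefold. A good starting point is 50 µL of plasma with 200 µL of cold methanol, centrifuged, dried and reconstituted in 50 to 100 µL, with 2 to 5 µL injected.

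- Metabolites can be lost in the pellet or fail to redissolve. Methanol generally recovers polar compounds better than acetonitrile. Dry without strong heat and mix thoroughly in 10 to 20% methanol, or 50% or more for hydrophobic targets. Injecting too much organic solvent smears early peaks.

- If you precipitate with acetonitrile, try bringing the sample to 1% formic acid first (5.6 µL of 10% acid per 50 µL). This can raise signal in both polarities, possibly by releasing protein-bound metabolites. Less acid falls short, and acidifying the finished extract or mobile phase is no substitute. Compare five replicates with and without acid before starting a study, since some amino acids and acid-labile compounds may lose signal.

- The method may not suit the compounds. Sugars, many amino acids and small organic acids barely retain on C18 and need HILIC. Run both polarities, look for adducts and in-source fragments, and optimise the source at your actual flow rate.

- Labile metabolites degrade with slow processing or repeated thawing, so compare a fresh sample handled on ice.

Check the raw chromatograms too, since peak-picking thresholds can hide real signals. Compounds at low nanomolar levels or below, including many steroids and eicosanoids, usually need solid-phase extraction and a targeted assay.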